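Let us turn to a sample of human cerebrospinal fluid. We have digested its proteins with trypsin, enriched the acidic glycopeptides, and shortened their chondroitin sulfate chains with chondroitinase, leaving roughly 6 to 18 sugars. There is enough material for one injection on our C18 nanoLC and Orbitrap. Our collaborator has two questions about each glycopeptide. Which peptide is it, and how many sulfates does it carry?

You know sulfate is fragile, so you may want negative mode or polarity switching. But ask where the sulfate falls off. Loss is extensive during collisional fragmentation, or HCD, whereas it appears limited during gentle nanospray. The intact precursor therefore still carries your answer. Negative mode would sequence the peptide poorly, and switching would take time from weak precursors.

So run positive mode only, spraying near 1.8 kV, with MS1 at 120,000 resolution. Identify the peptide from at least three b/y ions, supported by the bare peptide and the sugar ion at m/z 362.11. Never count sulfates from those fragments, which may have lost them all.

Instead, take the neutral monoisotopic precursor mass M, subtract adducts and other modifications, and calculate s = (M − peptide − 993.2809 − 379.1115k)/79.9568. Here k counts disaccharides beyond the unsaturated hexasaccharide. You want an integer s that fits within 10 ppm.

The evidence comes from one setup, so overlay chromatograms one sulfate apart. If substantial lighter peaks exactly track heavier ones, soften the source and call your existing counts minimums.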